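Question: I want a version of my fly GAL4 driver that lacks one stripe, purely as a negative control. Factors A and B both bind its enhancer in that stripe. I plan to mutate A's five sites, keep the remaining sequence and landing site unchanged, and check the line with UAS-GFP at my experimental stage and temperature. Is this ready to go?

Best answer: Taking out one part leaves the others free to behave differently, so the outcome needn't reveal that part's job. Deleting a binding domain from the protein talin can even increase binding, possibly by exposing other sites.

Similarly, your stripe could vanish because A normally prevents B from repressing. B's sites might look inert alone, and you couldn't assign either role without seeing whether the double mutant restores expression.

But you aren't assigning roles. Lost activation and released repression give you an equally silent stripe, and you will use exactly the construct that you check.

Go ahead. Image the mutant beside the parent driver with identical settings, and use it as your control if GFP in that stripe is at background.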